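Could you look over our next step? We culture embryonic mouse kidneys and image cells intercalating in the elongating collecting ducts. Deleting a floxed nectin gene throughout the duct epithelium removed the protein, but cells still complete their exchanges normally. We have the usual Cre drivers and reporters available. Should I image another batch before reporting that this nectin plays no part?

Spend that batch on mosaics, because deletion everywhere can preserve the adhesive balance between competing junctions. Delete the same allele sparsely with inducible Cre, confirming by staining which cells lost nectin. Sort exchanges by whether mutant cells lose contact, gain contact, or surround the group, separating single from paired losses. After wild-type exchanges finish, compare each category's defective fraction with wild-type groups in those ducts and with your complete deletion. Avoid pooling, which hides sensitive positions. The precedent comes from fly eyes, so your ducts may differ, but a broader negative claim needs normal results across well-sampled categories.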